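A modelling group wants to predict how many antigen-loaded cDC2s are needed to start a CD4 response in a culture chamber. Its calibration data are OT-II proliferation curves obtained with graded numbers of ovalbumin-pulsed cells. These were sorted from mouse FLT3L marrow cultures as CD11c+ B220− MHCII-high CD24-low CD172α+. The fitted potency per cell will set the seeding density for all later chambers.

Recalibrate with CD115− CX3CR1− cells sorted from the present gate, fitting CD83+ mature and CD83− immature cDC2s separately.

The reason follows from what enters each well. Of N sorted cells, a fraction p consists of CD115+ CX3CR1+ DC precursors, which load heavily with antigen but contribute little priming. The effective dose is therefore about N(1 − p). If a response requires K true cDC2s, the apparent requirement is:

N ≈ K / (1 − p).

Because p can reach one half or more, the fit can overstate the requirement roughly twofold or worse. Normalising to captured antigen cannot repair this, since precursors hold a disproportionate share of it.

Nor can p be treated as a constant. Overnight stimulation with LPS lowers it, and its range across laboratories is not established. Measure it in every preparation, staining cold and setting both marker boundaries with fluorescence-minus-one controls. Sorting the double negatives brings p near zero, so that N estimates K directly. Titrate double positives in parallel, tracking their survival, to check that their contribution really is small.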